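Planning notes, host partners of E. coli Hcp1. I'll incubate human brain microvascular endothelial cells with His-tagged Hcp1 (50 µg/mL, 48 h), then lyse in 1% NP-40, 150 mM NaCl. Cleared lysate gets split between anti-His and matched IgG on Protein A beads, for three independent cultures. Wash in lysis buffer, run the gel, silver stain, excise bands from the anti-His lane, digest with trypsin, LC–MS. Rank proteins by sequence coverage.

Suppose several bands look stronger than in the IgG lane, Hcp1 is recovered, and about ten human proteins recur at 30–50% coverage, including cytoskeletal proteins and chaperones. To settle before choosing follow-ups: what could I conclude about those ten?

Let's start with what gets onto the list. We sequence only the anti-His lane, and each slice contains several proteins. A stronger silver band doesn't tell us which of them increased, and it could even be Hcp1 or antibody. Coverage then favours abundant, readily digested proteins. Nanograms of actin, tubulin or a chaperone can give 30–50%, and beads washed in this mild buffer readily retain that much. Such background also recurs across cultures, so it could explain most of our ten.

Next, we ask what IgG controls for. It misses host proteins that the anti-His antibody binds directly, including histidine-rich ones, and those that stick to captured tagged protein generally. Either could give stronger bands without any specific Hcp1 interaction.

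So we can conclude that Hcp1 was captured and ten proteins were reproducibly present, but we can't yet call them partners or prioritise them by coverage. The cytoskeletal proteins and chaperones are most likely background, although a real partner could be among them. Before choosing follow-ups, we should run quantitative LC–MS on whole eluates, including IgG and anti-His pull-downs from untreated cells and cells given an unrelated His-tagged protein. Then we rank by enrichment and confirm the best by reciprocal pull-down.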